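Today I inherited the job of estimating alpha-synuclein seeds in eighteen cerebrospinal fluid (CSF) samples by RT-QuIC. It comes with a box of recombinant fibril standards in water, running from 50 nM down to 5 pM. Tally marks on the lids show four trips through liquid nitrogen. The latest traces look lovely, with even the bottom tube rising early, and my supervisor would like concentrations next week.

That early bottom tube bothers me. Even one freeze-thaw in water can shorten lags, and repeats shorten them further, especially in weak dilutions. These standards could make my samples read low, and subtracting a constant won't rescue them.

I'll dilute untouched concentrate into seed-negative CSF, where freezing seems to matter little. The evidence is narrow, so I'll compare whole series after zero, one and five cycles in both diluents.

CSF itself might hasten or delay my reactions. I'll put one dose into several donors' negative CSF, alongside water, and label my estimates across donors approximate.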